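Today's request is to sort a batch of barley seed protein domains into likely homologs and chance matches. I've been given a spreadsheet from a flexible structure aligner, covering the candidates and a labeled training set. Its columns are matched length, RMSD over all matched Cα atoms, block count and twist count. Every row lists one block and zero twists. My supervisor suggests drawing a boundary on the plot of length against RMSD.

Can I trust this RMSD column? It would mislead me if fragments had been moved separately, because that lets unrelated domains fit closely and blurs the classes. I would then have to refit the same matches as one body from the original coordinates. But each alignment here, training pairs included, is a single untwisted block. The values already come from one rigid superposition, and refitting would simply reproduce them. I'll use the spreadsheet as supplied, draw the boundary on the training pairs at the sensitivity we need, and apply it to the barley candidates.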